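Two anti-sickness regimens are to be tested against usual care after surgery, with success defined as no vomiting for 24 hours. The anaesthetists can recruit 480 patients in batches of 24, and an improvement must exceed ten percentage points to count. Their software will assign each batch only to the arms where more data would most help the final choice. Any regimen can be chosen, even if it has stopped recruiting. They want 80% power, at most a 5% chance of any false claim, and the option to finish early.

Question 1. If they always recruit 480 patients and keep the same final rule, can they quote the error rate of a single-stage trial?

Answer. No. Dropping arms by expected loss can push familywise error above target, even though the remaining arms gain patients. A regimen may stop recruiting because it looks convincingly good, then win on a lucky estimate that was never corrected. Dropping an unlucky control would flatter both regimens. This explanation is likely but untested, so measure the increase by simulating with and without dropping.

Question 2. How are the continuing arms chosen?

Answer. Give each arm a Beta(1 + successes, 1 + failures) posterior. Each possible decision names the regimens beating usual care by the margin. Let P be the highest posterior probability that any decision is correct. For every permitted set of continuing arms, average the updated P over the next batch's beta-binomial predictions and subtract the current P. Choose the set with the largest gain. If early stopping is allowed, stop when that gain is at most C/Q, the stage cost divided by the loss from a wrong decision.

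Question 3. In what order should they calibrate?

Answer. First simulate a single-stage trial of 480. It must meet both targets with type I error to spare, or the size or margin needs revising.

Next comes the decisive step. Add dropping with the total fixed, give all arms the usual-care success rate, and lengthen the first stage by 24 patients at a time until familywise error is at most 5%.

Check power under the hoped-for benefit, saving every stage's gain and best decision in both scenarios. Only then replay those runs over a grid of C/Q, taking the largest value meeting both targets. Validate on fresh runs, where 5,000 give a standard error near 0.3 percentage points at 5%. Also simulate keeping every arm, which sometimes needs fewer patients.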